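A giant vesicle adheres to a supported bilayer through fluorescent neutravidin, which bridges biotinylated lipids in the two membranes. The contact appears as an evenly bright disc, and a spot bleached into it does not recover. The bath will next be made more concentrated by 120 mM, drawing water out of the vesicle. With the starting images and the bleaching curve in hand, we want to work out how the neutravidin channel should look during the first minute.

Predict dark, linker-free holes in a fairly even bright disc, without prominent rims. This follows from the forces on a bond.

Water leaving the vesicle enters the gap and lifts blisters. A bond of stiffness k, stretched by δ, gains energy kδ²/2. This rivals thermal energy kBT at a force near √(k·kBT), so at bond density c, opening requires an osmotic jump ΔΠ above roughly c√(k·kBT).

Stretch falls sharply from a blister to the neighbouring contact, creating a steep chemical potential gradient that slides bonds aside intact. Bleaching tests only the much weaker thermal drive, so it cannot justify predicting uniform brightness.

If bonds are conserved, brightness scales as initial area divided by remaining adhered area. The disc expands by roughly the blister area, so brightness may barely change.

Transport sets the pattern. Hole size scales as √(αz/K), with α the Darcy water mobility, z the gap height and K the membrane water permeability. Crowding slows water and solute, making holes smaller and more peripheral.

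Evidence for conservation is limited, so check that total background-subtracted linker intensity holds steady as holes open.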